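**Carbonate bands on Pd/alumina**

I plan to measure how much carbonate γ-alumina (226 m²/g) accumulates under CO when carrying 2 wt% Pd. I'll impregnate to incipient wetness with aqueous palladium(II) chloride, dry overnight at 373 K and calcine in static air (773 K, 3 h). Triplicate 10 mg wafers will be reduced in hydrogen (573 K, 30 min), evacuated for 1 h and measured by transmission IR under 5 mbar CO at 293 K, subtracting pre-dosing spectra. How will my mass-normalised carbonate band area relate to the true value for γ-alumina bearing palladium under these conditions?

I'll start with the carbon. CO adsorbs on palladium, a little becomes CO₂ through disproportionation or reaction with residual oxygen or hydroxyls, and basic oxide and hydroxyl sites on the alumina capture it as carbonate and bicarbonate. Without those sites, it stays in the gas and contributes no carbonate band.

What else reaches those sites? The 188 µmol Pd per gram brings about 376 µmol chloride, or 1.3 wt%, roughly one chloride per square nanometre. Incipient wetness discards none, and drying removes little. Static calcination carries HCl away poorly. Brief reduction at 573 K frees the metal of chloride, but the alumina retains much of it, even under evacuation.

Is that enough to matter? Chloride replaces basic hydroxyls and makes the surface more acidic. Carbonate-forming sites number roughly a few tenths per square nanometre, so even half the chloride could suppress most of them. Neither background subtraction nor mass normalisation restores carbonate that never formed.

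I therefore expect the band area to fall well below the value for chloride-free Pd/alumina, possibly to near zero, however well the wafers agree. I would prepare the catalyst from palladium nitrate instead, comparing it with the chloride preparation at similar dispersion and measuring residual chlorine.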